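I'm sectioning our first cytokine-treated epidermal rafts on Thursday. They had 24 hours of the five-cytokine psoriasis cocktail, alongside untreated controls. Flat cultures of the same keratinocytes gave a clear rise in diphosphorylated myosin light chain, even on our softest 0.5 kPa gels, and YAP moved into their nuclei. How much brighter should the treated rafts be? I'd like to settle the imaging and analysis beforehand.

Stratified epidermis can lose myosin light chain phosphorylation under the same cytokines that raise it in monolayers, even very soft ones. Expect dimmer rafts with fragmented suprabasal outlines. Set a nonsaturating exposure on untreated sections, check it on treated ones, and hold it constant. Report the treated/control ratio of background-subtracted epidermal means. YAP should still enter nuclei and junctions should still weaken, but neither indicates more phospho-myosin. The decrease has limited support and no established size, so estimate it from independent rafts and confirm stimulation by measuring IL-8.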